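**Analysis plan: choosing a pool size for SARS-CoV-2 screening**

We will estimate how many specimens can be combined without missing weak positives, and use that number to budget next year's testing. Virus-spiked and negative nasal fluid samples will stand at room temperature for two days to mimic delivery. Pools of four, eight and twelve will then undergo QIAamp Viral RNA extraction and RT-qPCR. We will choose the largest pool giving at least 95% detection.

Each pool's signal depends on both dilution and the RNA remaining after storage, so an arbitrary holding liquid leaves missed positives ambiguous. In proteinase K water, SARS-CoV-2 RNA in spiked nasal fluid persists for three days at room temperature. The enzyme itself lasts over two weeks in water.

Specimens will therefore enter tubes already holding 1 mL of aqueous 0.4 mg/mL proteinase K. On day two, we will heat them unopened under containment (37°C, then 75°C, 30 minutes each), pool and extract them as infectious material, and budget for the largest pool meeting our threshold.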